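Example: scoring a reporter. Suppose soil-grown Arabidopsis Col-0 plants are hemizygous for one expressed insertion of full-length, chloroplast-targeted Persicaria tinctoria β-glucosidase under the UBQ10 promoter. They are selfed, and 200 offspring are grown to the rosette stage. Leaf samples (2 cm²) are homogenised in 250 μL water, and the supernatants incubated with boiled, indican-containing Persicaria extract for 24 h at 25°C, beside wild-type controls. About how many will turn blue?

Selfing a plant with one hemizygous insertion gives one quarter homozygous, one half hemizygous and one quarter non-transgenic offspring. One expressed copy supplies enough enzyme to release indoxyl from indican and form indigo over 24 h, so three quarters should score blue. Boiling has inactivated the Persicaria extract's own enzyme.

Could making a foreign glucosidase constantly in the chloroplasts harm the carriers and distort that ratio? It might cleave some native glucosides, but to change the count it would have to impair transmission through gametes or kill plants before the rosette stage. Somewhat larger or smaller plants would score just the same. The parents grew and set seed while expressing it, the enzyme sits in the compartment it normally occupies, and Arabidopsis has no store of indican for it to act on. Selective loss is therefore unlikely.

The 3:1 expectation holds. **About 150 of the 200 samples will turn blue**, usually between roughly 138 and 162 by chance, while the other 50 or so will resemble the wild-type controls.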